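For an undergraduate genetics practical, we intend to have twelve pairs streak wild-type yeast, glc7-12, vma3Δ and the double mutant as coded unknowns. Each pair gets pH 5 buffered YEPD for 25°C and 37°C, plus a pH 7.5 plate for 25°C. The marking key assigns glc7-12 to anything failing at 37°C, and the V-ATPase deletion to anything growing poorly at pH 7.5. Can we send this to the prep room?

Best answer: Your key treats a conditional trait as a fixed badge of genotype, although the plates differ from those on which the trait is normally scored. Traits like this can come and go with the growth medium, making distinct strains look alike.

In your class, the 37°C plate is all that separates glc7-12 from wild type. If the mutant grows there, students who work perfectly will report two wild types and lose marks.

On this medium it does grow. YEPD buffered to pH 5 suppresses the temperature sensitivity of glc7-12, though why remains unknown. The double still grows very poorly at 37°C, so your key would catch the allele in only one of its two carriers. Don't count on colony size to reveal the other.

Add two unbuffered YEPD plates per pair, one for each temperature, and rehearse with your own stocks. Then revise the key. The glc7-12 single should grow at 37°C with buffer and fail without it. The double should resemble vma3Δ at 25°C, but grow far worse than either single on the pH 5 plate at 37°C.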